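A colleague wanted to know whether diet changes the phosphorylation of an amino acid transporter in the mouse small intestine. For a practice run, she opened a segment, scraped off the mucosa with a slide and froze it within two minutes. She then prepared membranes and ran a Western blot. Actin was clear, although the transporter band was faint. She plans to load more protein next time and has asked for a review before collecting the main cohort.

Loading more protein is the usual first response, but it cannot restore a transporter that has been digested. Scraping probably breaks cells open amid mucus and digestive proteases, so even promptly frozen material can be useless.

She should change the collection, working at 0–4°C with protease and phosphatase inhibitors. She should gently wipe the opened gut, cut 1–2 cm pieces and shake them through three 20 mL washes of calcium- and magnesium-free PBS. After 30 minutes of slow rotation in PBS with 2 mM EDTA, she should discard the liquid and release villi by inversion in fresh PBS, first gently and then vigorously. Only after pelleting and rinsing the villi should she lyse them and prepare membranes. Phosphorylation changes remain detectable despite the delay, although some drift is possible.

A faint band alone does not prove proteolysis, and sturdier proteins may tolerate scraping. Before using the cohort, she should blot both preparations side by side, looking for full-length protein and smaller fragments, ideally with a knockout control.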